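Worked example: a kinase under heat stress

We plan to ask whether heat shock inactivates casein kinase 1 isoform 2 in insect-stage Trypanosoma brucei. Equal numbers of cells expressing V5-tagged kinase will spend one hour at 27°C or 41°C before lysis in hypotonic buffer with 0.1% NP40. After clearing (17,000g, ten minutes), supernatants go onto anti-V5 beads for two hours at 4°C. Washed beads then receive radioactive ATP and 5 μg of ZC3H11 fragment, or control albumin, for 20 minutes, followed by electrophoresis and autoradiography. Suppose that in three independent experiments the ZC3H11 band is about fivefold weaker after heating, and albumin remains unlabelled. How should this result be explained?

Less ZC3H11-phosphorylating activity was recovered from heated cells, but this does not yet establish that the kinase was inactivated.

Equal cell numbers do not guarantee equal enzyme on the beads. An hour at 41°C can aggregate proteins, which the clearing spin would discard after such mild lysis. Degradation or tag masking would also reduce capture. These losses would affect the heated sample specifically and could reproducibly reach fivefold. Unlabelled albumin shows only substrate selectivity.

Blot the lysate, pellet, supernatant and beads for V5. Similar amounts on the beads would support lower activity per molecule, whereas fivefold less would account for the result through recovery alone.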